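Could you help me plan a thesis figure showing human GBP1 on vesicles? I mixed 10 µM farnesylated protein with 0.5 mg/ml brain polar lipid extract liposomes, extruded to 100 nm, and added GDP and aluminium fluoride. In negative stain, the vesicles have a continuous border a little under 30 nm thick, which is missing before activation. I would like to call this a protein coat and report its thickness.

Your reading is sound, and you can go ahead. Misidentification is a concern with Folch fraction I, where activated GBP1 mainly makes free discs and stacks despite the negative charge. Added phosphatidylserine or PI(4,5)P2 leaves that unchanged, while 25% cholesterol restores binding. You used brain polar lipid extract, which supports stable coats, so there is no reason to reformulate.

Here is the ordinary workflow for finishing the figure.

1. Repeat the preparation at your present protein and lipid concentrations, with magnesium in the buffer. Use 200 µM GDP, 300 µM AlCl3 and 10 mM NaF, allowing 10–15 minutes on the bench. Stay with this activator, since assembly with GTP is temporary.

2. Add the usual binding panel. Attach Alexa Fluor 488 close to the C-terminus and include 0.5% rhodamine-PE in the liposomes. Record emission with 495 nm excitation, deduct the signal from direct acceptor excitation, and plot I590/(I590 + I520) for resting and activated protein. An increase supports your images. Findings on lipid preference are sparse and vary from lab to lab, so this also serves as your batch check.

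3. Extend that measurement over several protein concentrations to show saturation. Your 10 µM should be near the plateau.

4. Make grids from a one-in-ten dilution, including your unactivated sample and an activated sample lacking vesicles. Photograph whole fields. Any separate 59 nm discs or short stacks with 8 nm layers are free polymers and stay out of the thickness measurements.

5. Measure perpendicular to the membrane, from the vesicle edge to the outside of the border, at several positions. Average within each vesicle, then report the mean and spread across independent preparations.

The coat is about 28 nm thick by cryo-EM, and stain can shift that somewhat, so your estimate fits. Describe it as a GBP1 coat, and state the lipid extract and staining method in the legend.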